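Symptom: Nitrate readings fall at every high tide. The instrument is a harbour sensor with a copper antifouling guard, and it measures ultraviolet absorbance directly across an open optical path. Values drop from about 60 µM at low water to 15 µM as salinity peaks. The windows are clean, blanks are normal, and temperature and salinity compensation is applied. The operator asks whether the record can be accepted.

The usual reading is that seawater dilutes nitrate-rich river water, an explanation that can conceal a low bias when a Griess analyser samples through copper. There, leached copper in the Cu(I) state apparently destroys the intermediate that forms the dye, often more severely at high salinity.

This sensor measures nitrate's own ultraviolet absorbance, so it has no dye reaction to disrupt. Dilution is the appropriate interpretation. Accept the record, leave the guard fitted, and continue routine window cleaning, blanks and occasional bottle checks.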